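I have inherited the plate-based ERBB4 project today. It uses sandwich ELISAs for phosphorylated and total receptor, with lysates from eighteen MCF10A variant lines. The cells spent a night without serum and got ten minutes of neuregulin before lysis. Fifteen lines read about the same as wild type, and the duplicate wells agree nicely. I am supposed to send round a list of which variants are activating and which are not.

Can I clear those fifteen? No, because activating variants can match wild type after that pulse, and an ELISA cannot recover a difference absent from the lysate. They stay undetermined. I need lysates made under growth-test conditions, so I'll withdraw EGF for eight days, keep 10% serum, and give half the wells 50 ng/mL neuregulin-1β throughout. Then I'll look for phospho/total ratios repeatedly above wild type in the same medium. The timing has little evidence behind it, so I'll include S303F, a known activator. If it doesn't stand out, my negatives mean nothing.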